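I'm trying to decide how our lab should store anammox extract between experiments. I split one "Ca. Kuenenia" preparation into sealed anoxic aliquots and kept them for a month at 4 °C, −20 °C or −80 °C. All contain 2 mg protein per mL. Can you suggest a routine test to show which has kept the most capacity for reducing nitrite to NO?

Stand all your assay vials still, with only 0.3 mL of reaction in each 20 mL vial. The spare volume probably relieves NO inhibition, and the gas should diffuse out of that film in minutes. A shaker looks like an improvement, but it has been seen to cost activity, which you could mistake for storage damage. This rests on limited evidence, with no known cause. If you want to shake, first show a gain using one aliquot tested both ways, with extract-free blanks for each.

Working anoxically, dilute each sample a hundredfold to 20 µg/mL in 200 mM phosphate, pH 6.2, with ascorbate at 1 mM and phenazine ethosulfate at 0.2 mM. Add nitrite to 0.5 mM, cap, and track its disappearance in replicate over two to four hours in a dark 30 °C incubator.

Take the linear rate in µM/s, subtract the blank, and divide by 0.02 mg/mL. Rank your storage conditions by that value. Healthy crude extract gives around 0.7 nkat/mg, or roughly 50 µM per hour.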